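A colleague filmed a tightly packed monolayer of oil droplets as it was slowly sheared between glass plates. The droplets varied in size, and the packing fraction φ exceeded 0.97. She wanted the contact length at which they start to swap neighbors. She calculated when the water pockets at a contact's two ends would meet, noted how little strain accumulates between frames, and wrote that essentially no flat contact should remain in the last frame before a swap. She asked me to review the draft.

I would change that estimate to about one junction width, meaning the width of a water pocket. Contacts in such emulsions can collapse abruptly from that length, even without adhesion. Slow driving does not ensure slow contacts, so strain per frame is a poor guide.

Her rule puts the junction centers ℓ = α√((1−φ)/ρ) apart, where ρ is droplets per area and α ≈ 2.0. The real threshold may be about twice that, and simulations using her value would then yield too late. The evidence comes from one emulsion system and the mechanism is unknown, so she should calibrate, giving most care to the first step.

1. Track flat length, junction width and junction center separation through many swaps. Take the onset of rapid collapse as the threshold, and test it at other frame rates and shear rates.
2. Measure φ at the droplets' equatorial plane in every movie, because packing can drift and strongly affects yielding.
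3. Triangulate the droplet centers. Give each triangle an elongation tensor Q along its long axis, with magnitude ln(aspect ratio)/2, and average by area.
4. Compute the reversible fraction f = (dQxx/dt)/Vxx, where Vxx is the pure shear rate and the derivative follows the flow. Average the numerator and denominator over time before dividing.
5. With q = sign(Vxx)Qxx, fit f = 1 − 0.5 exp[(q−Q*)/λ] for the yield elongation Q* and width λ. Confirm that integrating dQxx/dt = fVxx recovers the measured shapes.
6. Run quasistatic vertex simulations at several cutoffs, matching her size spread and strain amplitude. Choose α to reproduce Q*(φ), and compare this model-dependent value with step 1.

These simulations become unreliable above ℓ√ρ ≈ 0.3. For α = 4.4, that means relying on images below φ ≈ 0.995. She should also skip the yielding analysis wherever shear outpaces droplet relaxation.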